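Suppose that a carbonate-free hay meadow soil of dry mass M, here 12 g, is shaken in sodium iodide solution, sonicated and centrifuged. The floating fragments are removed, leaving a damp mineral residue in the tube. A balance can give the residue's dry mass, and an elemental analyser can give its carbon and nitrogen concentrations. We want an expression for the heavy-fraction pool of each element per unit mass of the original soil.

Let the residue contain soil mass m, carbon mass Q and salt mass s. The target is Q/M.

Washing removes s but also mobilises carbon L from the sodium-saturated soil, giving (Q − L)/M. After three washes, L can be roughly a tenth of total soil carbon.

Drying unwashed instead gives mass W = m + s and, after grinding, concentration c = (Q + rs)/W, where r is the reagent's carbon concentration. Thus cW/M = (Q + rs)/M.

So confirm by analysis that r is zero, dry unwashed, and report cW/M. Nitrogen follows identically.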